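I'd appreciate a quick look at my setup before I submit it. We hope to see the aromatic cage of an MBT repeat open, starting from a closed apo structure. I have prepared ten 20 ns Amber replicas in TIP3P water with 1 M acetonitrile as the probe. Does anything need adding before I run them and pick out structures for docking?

Most people would simply run this with standard parameters, and here that is right. Repulsive dummy atoms at ring centres become useful when concentrated aromatic probes, including charged ones, stack together and stop mixing evenly. Acetonitrile has no aromatic ring, so that reason for altering the model does not apply.

Submit the jobs as they are and drop the first 10 ns of each. Cluster the remainder on cage side-chain RMSD, then search even the sparsely populated clusters for open pockets, since most frames will probably be closed.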